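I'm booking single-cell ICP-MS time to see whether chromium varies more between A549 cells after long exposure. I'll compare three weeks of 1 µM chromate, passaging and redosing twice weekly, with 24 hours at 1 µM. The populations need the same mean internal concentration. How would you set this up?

Measure both means before committing to the acute dose. Expect the chronic one to be about a third of the one-day value. Even if cell division is what lowers it, redosing does not close the gap.

Run a two-week pilot with weekly harvests, a 24-hour group and untreated controls, dividing mean chromium per cell by mean cell volume. Then try 1 µM × chronic mean / acute mean, probably near 0.35 µM. Test 0.1, 0.2, 0.35, 0.5 and 1 µM in comparable cultures, and compare distributions at the interpolated dose where the means agree.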